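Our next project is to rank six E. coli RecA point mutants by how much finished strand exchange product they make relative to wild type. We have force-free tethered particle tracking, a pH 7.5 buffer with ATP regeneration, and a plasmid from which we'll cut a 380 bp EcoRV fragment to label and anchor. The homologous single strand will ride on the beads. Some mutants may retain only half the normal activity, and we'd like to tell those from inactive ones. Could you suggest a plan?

The usual approach is to anchor the fragment as cut and compare tether counts, but that can leave even wild type looking inactive. EcoRV makes blunt ends. At pH 6.5, short blunt targets deliver about one stable tether for every three on a tailed target, and at pH 7.5 laboratory experience, which is all there is to go on, suggests barely any. You couldn't resolve a twofold defect from that starting point.

Prepare the region as separate strands instead. Anneal a 380-nucleotide, 5′-digoxigenin anchor to a 310-nucleotide outgoing strand so that 35 bases remain single-stranded at each end, and gel-purify the result. Put the anchor's full complement on the beads. Wild type should now give stable tethers in roughly 10–20% of encounters.

Run every protein on the same target preparation, alongside a protein-free control. Record for 15 minutes, counting encounters longer than 200 ms, and wash without RecA or nucleotide. Accept as products only the survivors that move like a full-duplex standard. Rank the mutants by background-corrected products per encounter on this tailed target, relative to wild type.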